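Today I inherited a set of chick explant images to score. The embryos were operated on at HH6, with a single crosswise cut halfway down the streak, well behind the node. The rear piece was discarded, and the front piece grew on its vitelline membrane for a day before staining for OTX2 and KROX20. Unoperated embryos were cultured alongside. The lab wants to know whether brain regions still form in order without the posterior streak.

What matters most is scoring each explant along its head-to-tail axis, exactly as I score the controls. Can I take those positions at face value?

I would hesitate if the node and streak had been dug out lengthwise. That leaves a slot between the neural plate halves, and under loose confinement they can collide and protrude backwards, putting OTX2 behind KROX20. I would then want new cultures, with the edges pushed together and a close barrier burned all around.

Here, though, the only cut ran crosswise, well behind the node. The prospective brain stayed in one piece with its midline, so there were no separated halves to rejoin. The existing cultures are suitable.

I will code the images, identify the head end by anatomy, and record whether each marker is present and which lies in front. Then I will uncode them and compare with controls of matching stage. If OTX2 lies ahead of KROX20 in both groups, I will report that coarse brain order does not need the posterior streak after HH6.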